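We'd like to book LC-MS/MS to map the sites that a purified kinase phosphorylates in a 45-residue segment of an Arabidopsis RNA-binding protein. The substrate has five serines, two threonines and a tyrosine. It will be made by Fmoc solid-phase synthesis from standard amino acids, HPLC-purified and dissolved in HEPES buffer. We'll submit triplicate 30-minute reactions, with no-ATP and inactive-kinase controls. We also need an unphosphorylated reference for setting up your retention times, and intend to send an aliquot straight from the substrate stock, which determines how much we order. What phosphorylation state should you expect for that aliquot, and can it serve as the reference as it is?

A 45-residue peptide weighs roughly 5 kDa, and each phosphate would add 80 Da. There are eight hydroxyl side chains that could carry one, but how much phosphate donor will they have met? Standard Fmoc synthesis introduces serine, threonine and tyrosine with protecting groups that come off in acid to leave free hydroxyls. Neither coupling nor cleavage supplies a phosphorylating reagent, and the peptide never passes through a cell, so whatever modifications the protein carries in Arabidopsis are irrelevant.

Could anything happen in the stock? HEPES is a sulfonic acid buffer and cannot donate phosphate. Even a stray trace of kinase would have no ATP to work with. The eight sites are therefore available, with nothing present to modify them.

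Synthetic impurities are more plausible. Over 44 couplings, even 99.5 percent efficiency leaves about a fifth of the crude chains defective. HPLC removes most of these, however, and the remainder should be minor peaks beside the full-length product, generally distinguishable by mass. A trace of sulfonation from deprotection could mimic the 80 Da shift, but it would appear equally in the no-ATP and inactive-kinase controls, so it would not be credited to the kinase.

Would the buffer disturb the retention time? A stock of around 100 µM needs diluting about a thousandfold for injection, which takes typical HEPES concentrations down to tens of micromolar, and the buffer elutes well ahead of such a peptide. If the reactions are digested for site mapping, the reference simply goes through the same preparation, and the no-ATP control already supplies a match in the reaction buffer.

Nor is quantity limiting. One picomole is about 5 ng, so ten micrograms covers many setup injections with handling losses, and is only one percent of a milligram order.

We should expect the aliquot to be unphosphorylated, and it can serve as the reference as it is. Send it straight from the stock, and size your order around the kinase reactions.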